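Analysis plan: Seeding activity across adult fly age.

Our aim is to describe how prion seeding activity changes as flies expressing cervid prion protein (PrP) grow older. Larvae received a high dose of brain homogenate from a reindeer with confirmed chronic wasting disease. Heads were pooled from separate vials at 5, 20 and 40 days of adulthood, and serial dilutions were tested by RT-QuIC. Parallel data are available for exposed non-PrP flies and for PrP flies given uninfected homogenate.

RT-QuIC endpoint titre will be the primary outcome. This readout fails when flies are fed blood or its fractions, which can hasten climbing loss and death without detectable seeding. It may also miss trace doses of brain. These larvae received brain at a high dose, and our question concerns seeding itself, so the standard analysis applies and no behavioural endpoint is required.

Wells will be scored positive if they cross the prespecified fluorescence threshold within the fixed run time. Plates with failed positive or unseeded controls will be repeated. For each pool, we will estimate the dilution at which half the wells are positive by the Spearman–Kärber method and express the result as log seeding doses per head.

We will model log titre against age, treating the vial as the independent unit and reporting confidence intervals. Pools with too little activity to titrate will be treated as censored below the assay limit. A rise with age will be interpreted as propagation, provided that uninfected controls remain negative and exposed non-PrP flies show no comparable signal from residual inoculum.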